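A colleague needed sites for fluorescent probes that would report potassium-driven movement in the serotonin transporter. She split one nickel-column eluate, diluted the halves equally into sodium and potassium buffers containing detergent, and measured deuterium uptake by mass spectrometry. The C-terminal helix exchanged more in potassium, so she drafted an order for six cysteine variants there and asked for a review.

An additive present equally in two samples cancels only if both protein states respond to it equally. Imidazole from nickel elution can increase exchange in this transporter's TM12 and C-terminal helix in potassium, with little effect in sodium. Her chosen sites may therefore reflect the eluent.

She should hold the order, exchange the protein into each buffer by size exclusion with detergent and lipids unchanged, verify ligand binding, and repeat the labeling. Location alone does not prove an artifact. Any segment whose increase persists beyond replicate error remains a reasonable probe site.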